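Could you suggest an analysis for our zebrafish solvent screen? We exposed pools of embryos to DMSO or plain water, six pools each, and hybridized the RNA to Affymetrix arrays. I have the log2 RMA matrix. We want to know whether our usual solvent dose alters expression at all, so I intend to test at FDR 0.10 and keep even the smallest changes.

Your numbers began as probe fluorescence, which RMA background-corrected, quantile-normalized and combined into probe-set summaries. Those summaries can still run high or low on an array in a way that depends on brightness. When this skew differs between treatments, steady genes become significant and can make up most of a list of small changes. When it differs among replicates, it hides real effects.

Look for it before testing. Give each probe set a reference r, its mean over the twelve arrays after dropping the top three and bottom three values. For each array x, plot M = x − r against A = (x + r)/2. Also plot the DMSO mean minus the water mean against their average. Add lowess lines. If they follow zero, test as you intended. If they tilt, arch or snake, use global rank-invariant set normalization as follows.

Remove the control probe sets and call the remaining count N. Rank these within each array, calculate each one's rank variance over all twelve, and eliminate the (N − 5000)/4 most variable. Do this four times altogether, ranking the survivors afresh, since strong responders push other genes out of position. You will have 5,000 left.

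Using just those, fit a lowess curve f(A) to each array's M with span 0.25. A fit through all genes could absorb a real one-directional solvent response. Make sure each curve follows its points, and move the span toward 0.5 if intensity coverage is patchy, keeping an eye on the ends. Interpolate to all probe sets and replace x with x − f(A).

You should now see level plots and lower average replicate variance. Test this matrix and compare the hits with the uncorrected ones before judging the solvent. The correction assumes plenty of unchanged genes at every brightness, and it cannot reveal a uniform shift in all transcripts.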